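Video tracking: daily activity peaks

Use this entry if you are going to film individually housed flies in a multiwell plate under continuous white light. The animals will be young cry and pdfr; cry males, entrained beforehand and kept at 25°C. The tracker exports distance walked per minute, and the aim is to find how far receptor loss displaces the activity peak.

1. Put background-matched genotypes on every plate, so they share conditions.
2. Light separate plates at 30 and 1,000 lux, metered at the wells. The double mutant's roughly six-hour lag in dim light nearly vanishes in bright light, although controls stay steady.
3. Take each fly's fitted cosine peak on day two, because mutant rhythms tend to fade later.
4. Average clustered peaks circularly, since time wraps. Scattered peaks get no group phase.
5. Report the genotype gap with each intensity, and film intermediate levels if the gaps differ.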